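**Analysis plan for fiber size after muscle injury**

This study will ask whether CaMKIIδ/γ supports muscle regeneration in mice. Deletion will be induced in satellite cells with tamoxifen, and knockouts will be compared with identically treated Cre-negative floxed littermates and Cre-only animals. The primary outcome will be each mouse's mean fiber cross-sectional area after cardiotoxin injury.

Before fixing the endpoint, we will quantify protein and recombination in freshly sorted satellite cells from uninjured and once-regenerated legs of knockouts and controls. Elapsed time is insufficient evidence of depletion, since resting cells can hold CaMKII three months after tamoxifen. We suspect that one injury could then hide part of the effect. Inadequate purity or recombination will be corrected first. If protein remains in recombined cells until they have regenerated muscle, our first try will be reinjury after eight weeks, scored 14 days later and piloted against a single injury.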